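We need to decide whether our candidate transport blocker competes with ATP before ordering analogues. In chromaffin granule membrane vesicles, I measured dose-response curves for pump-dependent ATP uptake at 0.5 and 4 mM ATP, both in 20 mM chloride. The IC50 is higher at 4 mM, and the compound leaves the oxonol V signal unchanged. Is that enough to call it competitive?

Not yet, because raising ATP also raises the chloride optimum. Your 20 mM is strongly inhibitory at 0.5 mM ATP but much nearer the peak at 4 mM, so the compound faced differently regulated transport. A healthy oxonol signal cannot exclude this, since chloride inhibits even with potential largely preserved. Titrate chloride from 0 to 100 mM at both ATP levels, with and without compound, subtracting concanamycin blanks. Omit sulfate, phosphate and phosphoenolpyruvate, which are inhibitors themselves. Then remeasure each IC50 at its own chloride optimum before arguing for competition.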